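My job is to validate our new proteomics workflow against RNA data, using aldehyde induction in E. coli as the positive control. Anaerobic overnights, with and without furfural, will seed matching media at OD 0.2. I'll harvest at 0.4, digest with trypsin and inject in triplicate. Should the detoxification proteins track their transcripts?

One doubling gives little time to shed a previous state, and biological samples often keep one. Cultured rat fat responds to angiotensin II differently depending on the hour of collection, probably through a signalling protein's abundance.

Half my biomass will be yesterday's, although the mRNA will be fresh. Untreated overnights make acetaldehyde, and can induce these genes more than treated ones that have cleared their furfural. I might see flat protein ratios and blame a sound workflow.

So I can't count on agreement: the control may inherit the target proteins. That's unproven here, but matched media and a lack of classic stationary-phase genes wouldn't exclude it. I'll assay both inocula independently, and base the validation on precultures kept exponential for eight doublings, where protein ratios should move towards the transcript ratios.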